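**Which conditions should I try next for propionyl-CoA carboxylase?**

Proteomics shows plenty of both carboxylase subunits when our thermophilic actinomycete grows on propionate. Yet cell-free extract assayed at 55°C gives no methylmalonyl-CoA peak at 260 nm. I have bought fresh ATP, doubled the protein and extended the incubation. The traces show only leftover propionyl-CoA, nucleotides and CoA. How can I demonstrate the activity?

**Best answer**

Change what you detect, and look for ¹³C-labeled free methylmalonate. In hot crude extract, methylmalonyl-CoA can lose its CoA by hydrolysis so quickly that it never builds up. The acid left behind is invisible at 260 nm. Longer incubations do little once loss balances production, and measuring only succinate can fail because hydrolysis may get there before the mutase.

1. Prepare 100 mM Tris, pH 7.8, containing 40 mM NaH¹³CO₃, 1 mM propionyl-CoA, 5 mM ATP, 5 mM MgCl₂ and 5 mM dithioerythritol. Make separate controls omitting ATP and propionyl-CoA.
2. Add extract and hold at 55°C. Withdraw samples at 0, 5 and 10 minutes and stop them immediately, for example in cold acetonitrile.
3. Blow them dry with nitrogen. Keep them away from hot acid, in which malonates can decarboxylate.
4. Add equal volumes of MTBSTFA and anhydrous acetonitrile, cap, and heat for 30 minutes at 70°C.
5. Run GC-MS, including methylmalonate and succinate standards. They are isomers, so you need their retention times.
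6. Integrate methylmalonate's [M−57]⁺ ions at m/z 289 (unlabeled) and 290 (labeled).
7. Calculate excess label as area(290) − r × area(289), where r is the 290/289 ratio of your unlabeled standard, about 0.24.

You have demonstrated activity if the excess climbs with time and needs both ATP and propionyl-CoA. To quote a rate, you must also calibrate recovery and account for surviving thioester and downstream products.

Experience with this approach is narrow, and whether the hydrolysis is chemical or enzymatic is unsettled. Check your own extract by adding authentic methylmalonyl-CoA at 55°C and timing its decay. With k = 0.693/half-life, the fraction of steadily formed product still visible at time t is (1 − exp(−kt))/(kt). If the spike is stable, your HPLC is adequate and the blank has another cause. If it disappears but no methylmalonate appears, track the later metabolites instead.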